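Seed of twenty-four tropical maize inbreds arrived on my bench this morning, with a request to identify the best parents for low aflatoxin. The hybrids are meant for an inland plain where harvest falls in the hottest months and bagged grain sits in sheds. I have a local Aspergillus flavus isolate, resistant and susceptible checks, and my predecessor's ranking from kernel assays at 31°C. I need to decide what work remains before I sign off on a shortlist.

Each number in that ranking comes from a fungus acting on a living kernel, and both respond to temperature. At 35°C the fungus can still make abundant aflatoxin while the kernel's resistance gives way. My top line could be no better than the susceptible check in those sheds, so a hot screen is my priority.

First, I'll run 31°C and 35°C concurrently, adjusting the upper value from field and shed records. If space is short, the old ranking can choose finalists, but every finalist must face the heat.

Second, I'll keep everything else fixed. Each flask gets 10 g of intact, viable kernels at 25% moisture, the local isolate, a gas-permeable stopper and five days of incubation. I need two runs with at least three replicates apiece.

Third, I'll measure spores as well as toxin, since I can't infer one from the other.

Fourth, I'll examine the controls. The checks must separate at 31°C. If they converge when hot, I'll keep the run, because resistance may really have failed. I'll also include killed kernels at both temperatures. Toxin rising with heat only in living kernels points to weakened host defences, while low toxin even in dead ones suggests a suppressed fungus. Autoclaving can damage wax and cuticle, so this won't isolate the embryo's role.

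Fifth, I'll model log-transformed values by entry, temperature and their interaction, comparing lines within each temperature. My shortlist will be those whose highest mean toxin level is smallest. If none withstands the heat, I'll request more germplasm.

Finally, I'll test finalists separately with a shallow cut over the embryo, because damage can erase resistance even in viable seed.

Evidence for heat failure covers very little germplasm and one isolate at constant temperatures, so I can't assume its frequency or mechanism. My paired assays will show whether these lines are affected, and preharvest resistance will still need field trials.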